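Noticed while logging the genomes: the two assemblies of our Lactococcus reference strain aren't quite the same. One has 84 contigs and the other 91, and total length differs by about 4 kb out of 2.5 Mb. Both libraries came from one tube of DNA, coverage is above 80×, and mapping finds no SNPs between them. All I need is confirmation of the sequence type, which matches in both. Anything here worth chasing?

No, there's nothing here worth chasing. The sequence type matches in both assemblies, coverage is ample, and mapping finds no SNPs, so you have the confirmation you need.

Separate libraries from the same DNA rarely assemble identically. Small differences in insert size and local coverage change where the assembler breaks at repeats, and Lactococcus has plenty of those in its insertion sequences and rRNA operons. Seven contigs and 4 kb, about 0.16% of the genome, are well within that ordinary variation.

Record the ST with the MLST scheme and database date, and note that both libraries agree. If you need one assembly as the reference copy, keep the one with the higher N50.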